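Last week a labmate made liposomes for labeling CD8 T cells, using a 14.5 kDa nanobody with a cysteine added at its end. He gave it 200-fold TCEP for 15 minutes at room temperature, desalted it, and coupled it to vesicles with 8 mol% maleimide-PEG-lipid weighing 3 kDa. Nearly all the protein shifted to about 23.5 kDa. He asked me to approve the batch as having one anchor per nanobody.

Most people would blame PEG for the slow migration and approve it. Yet (23.5 − 14.5) / 3 suggests three lipids, probably because TCEP also opened the buried disulfide. He should reduce for 5 minutes, or 15 on ice, desalt immediately, and use 4 mol% maleimide-lipid with 4 mol% methoxy-PEG-lipid. On a gel taken before dialysis, he should look for the heavy band giving way to one near 17.5 kDa, with little free protein. Nanobodies differ and gel counts are approximate, so he should run both preparations side by side.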